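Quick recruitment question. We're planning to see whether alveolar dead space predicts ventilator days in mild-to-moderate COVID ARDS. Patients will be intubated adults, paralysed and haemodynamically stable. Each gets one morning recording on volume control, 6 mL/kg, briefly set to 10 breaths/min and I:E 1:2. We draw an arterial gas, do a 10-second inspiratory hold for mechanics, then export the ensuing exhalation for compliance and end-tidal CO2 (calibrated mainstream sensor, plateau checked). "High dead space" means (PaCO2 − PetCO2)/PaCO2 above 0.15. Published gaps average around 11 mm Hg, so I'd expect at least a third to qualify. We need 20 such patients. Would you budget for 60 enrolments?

Your sensor registers the CO2 in the last gas leaving the lung on the breath you export. You want its shortfall from arterial CO2 to represent ventilated but poorly perfused alveoli. That requires an accurate reading, a proper alveolar sample, and a breath typical of the ventilation that produced the blood gas.

Calibration and the plateau check cover the first two reasonably well. Paralysis rules out spontaneous efforts, stable haemodynamics make a sudden perfusion change unlikely, and four seconds of expiration should be ample in ARDS. But the exported breath follows a ten-second hold, when a normal inspiration at your settings lasts two. Throughout that hold, blood keeps delivering CO2, pushing perfused alveoli towards the mixed venous level, while diffusion and cardiac mixing even out some regional differences. End-tidal CO2 rises, and you compare it with blood drawn before any of this happened. The plateau could look excellent regardless.

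The margin is small. At a PaCO2 of 45 mm Hg, your threshold is a gap of about 7. A rise of just 5 mm Hg would turn a typical gap of 11 into 6, and smaller gaps could become negative. Unless those published values also followed a hold, they cannot support your one-third estimate. You could enrol 60 and find very few qualifying patients, and since the shift will vary between lungs, lowering the threshold would not reliably repair it.

Ordinary breaths avoid this at almost no cost, although briefly dropping the rate to 10 also leaves CO2 drifting, so the cleanest pairing comes before that change. On those breaths, a third seems plausible, though a published mean does not establish the proportion in your milder population. Even at exactly one third, 60 patients deliver at least 20 only slightly more than half the time.

I would not budget 60 on the present protocol. Average end-tidal CO2 over several ordinary breaths at the patient's established settings while drawing the gas, keeping the subsequent hold for mechanics. Then budget for about 75, stopping once 20 qualify.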